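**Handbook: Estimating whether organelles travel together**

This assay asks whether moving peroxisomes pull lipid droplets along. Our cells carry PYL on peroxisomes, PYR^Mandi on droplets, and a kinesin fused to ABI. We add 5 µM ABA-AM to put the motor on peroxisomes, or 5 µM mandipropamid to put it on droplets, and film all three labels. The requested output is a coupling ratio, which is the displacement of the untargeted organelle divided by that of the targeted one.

1. **Test ABA-AM in cells lacking PYL.** PYR^Mandi retains a weak response to micromolar ABA-AM, so droplets may acquire their own motors and merely appear to be towed. Having PYL present does not abolish this.
2. **Test mandipropamid in cells lacking PYR^Mandi.** Expect no detectable recruitment. This chemical asymmetry could otherwise pass for one-way mechanical coupling.
3. **Titrate ABA-AM down, trying 200 nM first.** Unwanted binding should drop under 10%, while PYL still recruits within roughly ten minutes. Support for this dose is limited to a little COS-7 work, so verify it in our line.
4. **Measure motor colocalization with both organelles before and after dosing.** The ligands can recruit with different efficiencies, and the lower dose must still move peroxisomes.
5. **Recheck droplet movement without PYL at that dose.** Even a few motors may move an organelle.
6. **Calculate the ratio from new movies, subtracting vehicle displacement from both terms.** The 5 µM ABA-AM movies alone cannot separate towing from direct motor recruitment.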